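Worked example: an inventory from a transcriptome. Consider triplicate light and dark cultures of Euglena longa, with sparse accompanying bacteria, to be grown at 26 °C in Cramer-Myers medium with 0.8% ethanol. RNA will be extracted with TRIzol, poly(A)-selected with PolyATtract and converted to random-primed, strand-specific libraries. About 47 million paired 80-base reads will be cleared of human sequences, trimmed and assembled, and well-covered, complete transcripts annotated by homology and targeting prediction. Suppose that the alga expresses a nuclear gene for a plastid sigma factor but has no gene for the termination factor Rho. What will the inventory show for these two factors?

I start with which RNAs can reach the library. The sigma factor works in the plastid, but its gene is nuclear, so its mRNA should be polyadenylated and captured by PolyATtract. About 47 million read pairs should be ample for a moderately expressed transcript, and sampling both light and dark cultures helps if expression depends on conditions. I might worry about losing the 5′ end, since poly(A) selection of damaged RNA favours the 3′ end and the targeting sequence lies at the other. With reasonably intact RNA and random priming, though, I have no particular reason to expect that here, and a spliced leader would confirm completeness.

Then I wonder about the bacteria. Many carry rho, and random primers would copy any of their RNA that survived selection. Removing human reads would not remove it, so a bacterial Rho could in principle be credited to the alga. How much carry-over would that take? A few stray reads would not suffice, because I would need good coverage across a coding sequence of roughly 1.3 kilobases. The bacteria are sparse, rho is a small share of their RNA, and bacterial messages generally lack the long poly(A) tails that bind oligo(dT) efficiently. Together, those facts make a complete, well-covered rho transcript unlikely. Even if one assembled, it would lack the euglenid spliced leader and plastid presequence, and would probably closely match a bacterial sequence.

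I therefore expect the inventory to contain a plastid sigma factor, with an N-terminal signal peptide followed by a transit-peptide-like region, and no algal Rho. Any bacterial rho reads should remain as scarce fragments that fail the coverage and completeness criteria. I would record Rho as not detected, since a transcriptome alone cannot prove that a gene is absent.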